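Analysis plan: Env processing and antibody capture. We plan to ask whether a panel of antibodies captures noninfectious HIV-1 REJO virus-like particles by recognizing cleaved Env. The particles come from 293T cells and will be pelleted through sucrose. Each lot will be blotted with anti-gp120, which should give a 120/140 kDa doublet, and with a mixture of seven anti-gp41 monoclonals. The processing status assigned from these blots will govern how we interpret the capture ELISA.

No lot will be classed as completely cleaved because the mixture leaves its doublet unstained. On REJO particles from 293T cells, such a cocktail detects free gp41 strongly and misses both bands, yet the membrane-proximal gp41 antibody 2F5 weakly detects the upper one. Overlooking this could lead us to credit cleaved Env with capture that occurs through precursor.

Every lot will therefore have a parallel blot with 2F5 at 2 µg/ml. Each membrane will include Env-free particles and known gp160, adjusted to equal the upper band in anti-gp120 signal. Comparable, specific 2F5 staining of that standard and the upper band will support precursor. A blank cocktail result will weigh against precursor only if the cocktail detects the matched standard.

We will not use the lower band's share of the signal as percent cleavage, because the upper band could be largely a gp120 glycoform with a little gp160 running alongside it.

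Unless the controls argue otherwise, we will describe the lots as probably containing uncleaved gp160 and report capture as binding to particle-associated Env.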